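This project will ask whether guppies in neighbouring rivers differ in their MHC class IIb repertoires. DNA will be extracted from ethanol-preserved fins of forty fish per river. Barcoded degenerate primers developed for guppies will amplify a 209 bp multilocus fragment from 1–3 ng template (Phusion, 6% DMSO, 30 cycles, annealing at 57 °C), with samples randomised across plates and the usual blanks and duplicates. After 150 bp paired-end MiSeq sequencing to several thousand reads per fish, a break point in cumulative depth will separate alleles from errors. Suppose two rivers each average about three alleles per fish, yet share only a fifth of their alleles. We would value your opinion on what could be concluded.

The main thing to weigh is whether missed alleles could make two similar rivers look this different. Your 1–3 ng of template contains roughly one to four thousand haploid genomes, so alleles should rarely be absent from a reaction by chance. Several thousand reads divided among about three alleles gives ample depth, even with fairly uneven amplification. Random drop-out might occasionally shorten one fish's genotype, but to erase an allele from a river it must strike every carrier. Loss on that scale would be obvious in your duplicates, and randomising across plates keeps batch effects from following river.

Primer mismatch could consistently hide some alleles, but a sequence that amplifies from one river should also amplify from the other. That makes three alleles per fish a possible underestimate without explaining the low sharing. Sequence artefacts could add apparently private alleles, although overlapping paired reads, a proofreading enzyme, the depth threshold and duplicates make it unlikely that they would account for most of your list.

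Sampling deserves a brief look too. With forty fish, you have about a 98.5% chance of seeing an allele carried by a tenth of the population, but only about 55% for one carried by 2%. Some rare alleles will therefore look private when they are shared, so a frequency-weighted comparison, permuting fish between rivers, should accompany the raw overlap.

You could reasonably conclude that the rivers have substantially different MHC class IIb repertoires at this fragment, while individual fish carry similar numbers of detectable alleles. Those findings are compatible, because allele number per fish reflects copy number and heterozygosity, whichever variants are present. The result would not by itself identify the cause or show different immune function. Drift, founder history and restricted gene flow could produce it, as could local parasites, and separating those would take neutral markers and parasite data from the same fish.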